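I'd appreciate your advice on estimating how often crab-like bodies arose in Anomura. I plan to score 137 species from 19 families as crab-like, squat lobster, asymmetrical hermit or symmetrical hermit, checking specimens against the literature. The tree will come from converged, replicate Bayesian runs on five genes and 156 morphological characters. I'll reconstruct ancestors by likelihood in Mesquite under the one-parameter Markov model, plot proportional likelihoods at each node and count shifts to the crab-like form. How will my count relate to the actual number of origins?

The one-parameter model gives every change between body forms the same rate, then weighs ancestral states using the tips and branch lengths. When changes are rare, a crab-like clade surrounded by other forms is reconstructed as a separate origin.

Equal rates are unrealistic, so could the model be dictating your count? That would require crab-like groups close enough together for one gain followed by losses to compete with separate gains. Here, porcelain crabs lie among galatheoid squat lobsters, king crabs among asymmetrical hermits, and Lomis near the aeglids and chirostyloids. Merging these origins would require many reversals. Reasonable changes to rates or branch lengths may shift the likelihoods at deep nodes, but are unlikely to make those ancestors crab-like.

Your count should therefore match, or come close to, the number of origins among the lineages sampled. Expect those three, plus any separate hermit lineages you score as crab-like, such as Birgus or Porcellanopagurus. For Anomura as a whole, report it as a minimum, since only sampled origins can be counted.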